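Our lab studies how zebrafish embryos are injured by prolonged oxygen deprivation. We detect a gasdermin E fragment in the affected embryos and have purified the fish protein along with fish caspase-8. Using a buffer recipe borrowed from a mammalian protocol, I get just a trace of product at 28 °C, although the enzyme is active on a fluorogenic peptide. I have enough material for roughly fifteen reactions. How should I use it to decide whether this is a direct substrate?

Spend it on a pH comparison. Oxygen-deprived tissue often turns acidic, and an enzyme titration in your borrowed buffer would leave that condition untested. In the mammalian system, weak cutting of gasdermin E by caspase-8 becomes much stronger at pH 6.5. It occurs at Asp270, where caspase-3 also cuts, and appears to make caspase-3 dispensable in acidified cells. Support for this is sparse, and fish proteins may differ.

Use six reactions for pH 7.4, 7.0 and 6.5, each containing 2 µM substrate with or without 100 nM enzyme. Buffer them with 25 mM MES plus 25 mM HEPES, adjusted at 28 °C, and take aliquots at 0, 30 and 120 minutes.

Use two more at 6.5 for a caspase inhibitor and an alanine mutant of the fish protein's candidate aspartate. Use four for both pH extremes, testing your enzyme on its peptide and caspase-3 on your substrate.

Compare the fractions cleaved, then repeat at the intracellular pH you measure in deprived embryos. Deplete each caspase individually before assigning the fragment in the animal.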